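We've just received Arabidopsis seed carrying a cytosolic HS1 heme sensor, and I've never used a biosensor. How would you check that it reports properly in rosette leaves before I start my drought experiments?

I'd check that the EGFP/mKATE2 ratio moves both ways when you change heme supply. Heme quenches EGFP, so more heme gives a lower ratio.

1. Confirm cytosolic signal by confocal, exciting EGFP at 488 nm (collect 500 to 540) and mKATE2 at 561 nm (600 to 640) sequentially. Nuclear signal is normal, but measure outside nuclei, which may barely respond. Use untransformed leaves to measure background.
2. Raise heme by feeding leaves from about six plants 0.5 to 2 mM of the precursor ALA for about 24 hours. Keep ALA samples and their mocks dark to prevent photodamage. Soaking leaves in hemin can leave even a working sensor unchanged, probably through poor uptake. Results vary between labs, so check it against ALA if you try it.
3. Lower heme with 125 to 500 µM gabaculine, which blocks ALA synthesis, for 24 hours, or 0.5 to 1 mM succinylacetone for 24 to 48 hours. The ratio should rise relative to mocks.
4. If available, treat the nonbinding M7A/H102A sensor line alongside. Its ratio should stay flat.

If depletion works but ALA doesn't, HS1 may be saturated at rest, and the weaker binding M7A variant may suit you better. If neither works, try seedlings in liquid medium, where uptake is easier.

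Finally, run a small drought pilot including the control lines, since stress can change autofluorescence and pH enough to mimic a heme response. Keep leaf age, time of day and microscope settings fixed, and image promptly after mounting, because water rehydrates the tissue.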